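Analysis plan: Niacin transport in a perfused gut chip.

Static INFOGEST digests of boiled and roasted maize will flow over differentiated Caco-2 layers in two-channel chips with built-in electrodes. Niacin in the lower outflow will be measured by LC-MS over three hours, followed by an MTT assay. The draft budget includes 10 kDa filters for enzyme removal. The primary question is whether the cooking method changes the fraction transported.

We will substitute 3 kDa filters, whose filtrates generally spare the barrier at 1:10. At that dilution, 10 kDa filtrates can sharply reduce resistance in metabolically healthy cells, exaggerating transport.

Barrier retention will equal each chip's end/start resistance ratio divided by that of medium-perfused chips. Conditions will enter the analysis only if retention and MTT viability both reach 80% of control. Failures will be repeated at greater dilution. Because tolerance is food-specific, 1:5 will require separate qualification. Agreement between laboratories is incomplete, so we will verify these settings under flow beforehand.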